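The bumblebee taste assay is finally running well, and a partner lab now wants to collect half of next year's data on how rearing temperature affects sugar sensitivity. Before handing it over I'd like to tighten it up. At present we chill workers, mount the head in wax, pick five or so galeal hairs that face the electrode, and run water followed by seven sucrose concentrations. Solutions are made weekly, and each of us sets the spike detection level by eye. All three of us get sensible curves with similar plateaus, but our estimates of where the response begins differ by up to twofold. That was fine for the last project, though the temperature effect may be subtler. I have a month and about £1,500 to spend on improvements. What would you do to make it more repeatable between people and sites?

I'd replace the by-eye detection level with one shared script, since a few missed or false spikes matter most where the response begins. Start at four to five times the noise, estimated from the median absolute deviation, and check against hand-marked traces. Fix the counting window, say 0.1 to 1.1 seconds after contact, and the definition of threshold. A fitted half-maximal concentration is usually a steadier primary measure.

Use A-type hairs 1 to 3, counting from the tip, in every bee. Hairs 4 to 6 tend to fire more to water, with spikes that pass for the sugar cell's. Sugars can suppress that firing, so subtracting the blank can overcorrect. The pattern may differ outside *Bombus terrestris*, so first check all six with water.

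In week one, have all three people score the same 30 or so recordings blind. If the twofold gap persists, it's the analysis. If it disappears, compare your hair choices and preparation techniques.

Next, standardise chilling time, recording temperature, bee age and the interval between stimuli, at least three minutes. Refresh the electrode tip just before contact, because evaporation concentrates the sugar. Freeze single-use aliquots from one batch for both labs.

I'd spend roughly £700 on a visit to record side by side, £500 on pilot colonies and £300 on temperature loggers and consumables. Film the preparation while you're together.

Above all, have each site and operator test every rearing temperature, blind to treatment and with colonies split across temperatures where possible. Remaining site differences then can't masquerade as a temperature effect.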